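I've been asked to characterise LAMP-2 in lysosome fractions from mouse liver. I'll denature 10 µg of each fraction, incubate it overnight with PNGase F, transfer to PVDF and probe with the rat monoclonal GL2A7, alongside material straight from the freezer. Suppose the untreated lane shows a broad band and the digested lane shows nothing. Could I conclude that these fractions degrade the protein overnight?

I would be changing a molecule's form and then relying on one detector to say whether it still exists. A detector recognises some small feature, and any form without that feature looks like no molecule at all. People counting bridges between germ cells in fetal mouse ovaries meet this: their usual marker, TEX14, arrives after the bridges form, so many young bridges go uncounted.

My two forms are LAMP-2 with and without its N-glycans. If the antibody sees only the first, I could blame proteases and discard good fractions.

With mouse fibroblast lysates, GL2A7 can indeed give a blank lane after PNGase F, instead of a band at 40–50 kDa, possibly because its epitope depends on a glycan. Labs' results are mixed, and for liver it is only a suspicion, so I need to test it.

I'll add a mock tube, denatured and incubated identically without enzyme, and probe the digest for LAMP-1 with C54H11. If the mock goes blank too, I'll suspect handling or proteolysis. A normal mock and a strong, shifted LAMP-1 band would point to lost recognition, which I'll confirm with an independent antibody validated on deglycosylated LAMP-2.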